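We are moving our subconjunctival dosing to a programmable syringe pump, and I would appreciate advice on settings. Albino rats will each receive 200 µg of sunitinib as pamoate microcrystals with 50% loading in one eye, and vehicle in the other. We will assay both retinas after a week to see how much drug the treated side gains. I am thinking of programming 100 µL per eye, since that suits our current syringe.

Fit a microliter syringe and program 5 µL for both eyes, keeping the drug dose unchanged. With these crystals, 100 µL yields around 20-fold less drug in rat retina at one week, and you should not count on a pump's precision to recover that.

Suspend the crystals at 80 mg/mL solids immediately before loading, keep the fluid path short, and verify that a full 200 µg leaves the needle. Add vehicle only if delivery is blocked or inconsistent, and then as little as possible. Otherwise, run the pump at 5 µL.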